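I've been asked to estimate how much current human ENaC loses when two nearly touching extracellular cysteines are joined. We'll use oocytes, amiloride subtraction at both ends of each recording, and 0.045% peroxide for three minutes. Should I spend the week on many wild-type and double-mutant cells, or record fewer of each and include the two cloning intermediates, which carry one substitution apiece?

Creeping leak would be the usual concern, but the repeated amiloride subtraction covers that. What bothers me is that the tool could move the readout without doing the job we chose it for. Any such movement gets counted as the intended effect. Lipase inhibitors, used to see whether sparing a lipid enhances artery relaxation, reportedly relax arteries themselves at customary cell doses. Nobody knows why, so I'm borrowing only the test: apply the tool where its intended action can't explain the response.

For me, that means a channel with a new cysteine and no partner. Wild type has neither. In mouse ENaC, peroxide can strongly inhibit such a single mutant, and DTT doesn't restore it. If the human channel behaves similarly, normalizing to wild type will exaggerate what joining does.

So I'll take the second option. All four constructs get peroxide, a one-minute wash and two minutes of 10 mM DTT. A DTT-resistant loss beyond wild type's in either single would signal a side reaction. With R as the fraction of current left after oxidant, inhibition from linking is roughly 1 − R_double × R_wildtype / (R_single1 × R_single2).

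If that correction is large, I'll try 1 µM copper sulfate for 40 seconds, which can link the mouse pair while sparing controls. Human ENaC is reportedly inhibited by that dose, so wild type goes first, and I'll take my estimate from whichever reagent disturbs the controls least.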